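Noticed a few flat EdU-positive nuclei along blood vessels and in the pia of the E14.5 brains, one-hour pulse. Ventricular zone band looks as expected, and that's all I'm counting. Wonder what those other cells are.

They're most likely normal dividing vascular and meningeal cells, since the vessels and meninges are both growing quickly at E14.5 and a one-hour pulse catches anything in S phase.

1. The flat nuclei along vessels are probably endothelial cells and pericytes. CD31 or ERG would identify the first, and PDGFRβ the second.
2. The ones in the pia are probably meningeal fibroblasts, plus cells of the surface vessels.

Nothing needs fixing, and the ventricular zone band shows that the labeling worked. A few vessels do run through the ventricular zone, so leave out flat nuclei hugging a lumen and apply that rule to every section. If any are hard to call, Sox2 or Pax6 will pick out the progenitors. Otherwise you can carry on counting.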